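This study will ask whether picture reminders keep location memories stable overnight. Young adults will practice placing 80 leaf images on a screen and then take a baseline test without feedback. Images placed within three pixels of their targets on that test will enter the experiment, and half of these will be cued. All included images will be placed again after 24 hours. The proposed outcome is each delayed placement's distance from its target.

We will use distance from the target as proposed. That score can conceal stabilization when baseline answers are appreciably off, because people tend to return to their own misplacements the next day. Here, every included answer starts within three pixels of its target. Measuring from the baseline answer could therefore alter no score by more than three pixels, and error alone is sufficient. We will match cued and uncued images on baseline error, average delayed error by participant and condition, and compare the conditions with a paired test.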